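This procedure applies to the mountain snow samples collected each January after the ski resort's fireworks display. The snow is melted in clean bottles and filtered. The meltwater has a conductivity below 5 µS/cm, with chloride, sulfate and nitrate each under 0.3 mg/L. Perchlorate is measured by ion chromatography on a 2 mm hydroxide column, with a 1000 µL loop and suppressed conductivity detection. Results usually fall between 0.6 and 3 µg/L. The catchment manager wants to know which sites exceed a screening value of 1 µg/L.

Use direct injection and ordinary reagent-water calibration for these samples.

1. Review the conductivity and major anions first. Tens of mg/L of chloride and sulfate produce a broad peak whose tail distorts perchlorate. In such water, a result near 1 µg/L can be 30–50% low, with greater losses at larger volumes and lower concentrations. This meltwater has around a hundredth of that anion load or less, so the cause is absent.

2. Prepare standards in reagent water that bracket the expected results, including one at 1 µg/L. They represent the samples well because both are nearly free of salts.

3. Keep the 1000 µL loop for both standards and samples. It supplies the sensitivity needed at the screening value, and a smaller loop would sacrifice signal for no benefit.

4. Run a filtered blank and a field blank, since bottles and filters can contaminate trace samples.

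5. Inject the meltwater without further treatment. Barium, silver and hydrogen-form cartridges would have almost nothing to remove, and they can cost some perchlorate at low levels.

6. Run the usual duplicates, check standards and batch spike at 1 µg/L. These track precision, drift and recovery. Subtract the unspiked result from the spiked result, divide by the amount added and look for 85–115%.

7. Read concentrations from the peak-area curve and apply no recovery factor. A factor borrowed from tap water would inflate the results and create false exceedances. Compare each site with the screening value, allowing for normal measurement uncertainty.

8. Reassess before extending this procedure to roadside slush, streams or wells, which carry more salt. Reports on the size of the bias are mixed, so test it on your own instrument by comparing a 1 µg/L spike in similar perchlorate-free water with an equal reagent-water standard.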